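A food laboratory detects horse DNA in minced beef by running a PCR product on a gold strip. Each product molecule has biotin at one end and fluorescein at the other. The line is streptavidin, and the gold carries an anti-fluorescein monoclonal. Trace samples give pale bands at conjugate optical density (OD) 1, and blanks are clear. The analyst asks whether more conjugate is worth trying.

Band intensity scales roughly as product amount × fraction labeled × fraction captured. Extra detector can lower the last term when labeling and capture compete for one epitope, although laboratories report mixed results. Here gold binds fluorescein while capture uses biotin, so that competition is absent. More conjugate should therefore help until labeling saturates or background rises.

Proceed normally. Try OD 1, 2, 4, 6 and 8 at constant volume, checking duplicate trace samples and blanks yourself, and keep the strongest stable setting that leaves blanks clear.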